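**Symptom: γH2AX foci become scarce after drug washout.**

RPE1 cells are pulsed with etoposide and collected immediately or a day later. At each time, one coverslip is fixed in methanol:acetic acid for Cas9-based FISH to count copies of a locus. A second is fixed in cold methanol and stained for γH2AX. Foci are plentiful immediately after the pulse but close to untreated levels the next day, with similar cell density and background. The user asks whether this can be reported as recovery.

**Action:** Report the decline as recovery of the γH2AX signal, using your normal replicates and thresholds. False losses occur when methanol:acetic acid extracts histones before antibodies are applied. Here the stained coverslips received only methanol, so that cause is absent and the protocol can stay as it is.

Order would matter if both assays shared a coverslip. Staining finished before the acid generally keeps its counts without crosslinking, though contrast and colocalization can suffer. Reports on that are mixed, so check any future combined assay against methanol-only counts.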